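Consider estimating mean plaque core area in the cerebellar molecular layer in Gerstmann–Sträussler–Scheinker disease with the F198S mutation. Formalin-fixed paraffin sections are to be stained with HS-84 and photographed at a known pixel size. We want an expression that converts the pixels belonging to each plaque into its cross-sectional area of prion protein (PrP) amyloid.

The usual calculation multiplies bright pixels by pixel area, but here the core contributes no bright pixels. HS-84, like pFTAA, labels only the surrounding rim.

Let C be the core region, R the rim, and D the diffuse PrP deposits, which can overlap R.

The oligothiophene image gives R, so no rescaling recovers C. Its signal is probably from amyloid-β (Aβ), and ruling out tau does not identify it as PrP.

A mid-region PrP antibody gives C together with D. That confirms the protein, but covers roughly twenty times the core area.

Thioflavin S gives a region T containing C and, because it also binds Aβ, potentially some of R. We therefore need an Aβ map to help decide which part of T is rim.

This requires three neighbouring 8 µm sections. Stain one with thioflavin S, one with NAB228 at 1:200 for Aβ, and one with 3F4 at 1:500 after 15 minutes in 88% formic acid at room temperature. For each PrP-confirmed plaque, calculate:

Core area ≈ (pixels in T − pixels in T assigned to rim) × area per pixel.

Average these values and tabulate rim area separately.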